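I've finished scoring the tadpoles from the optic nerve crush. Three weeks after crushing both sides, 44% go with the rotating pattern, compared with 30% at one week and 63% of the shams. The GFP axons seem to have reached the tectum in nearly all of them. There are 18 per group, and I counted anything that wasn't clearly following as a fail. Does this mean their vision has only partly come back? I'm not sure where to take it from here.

Partial recovery is plausible, but these numbers can't establish it. With 18 per group, even 30% versus 63% is borderline, and 44% is indistinguishable from either. Axons can also reach the tectum before their connections are refined.

- Check the denominators, since 30% and 63% aren't possible from 18 single pass/fail scores.
- Rescore any videos blind, separating following, opposing and not swimming, so inactivity doesn't count as blindness.
- Improve the sham response first. If these are Xenopus, try about 24 hours without food, since full tadpoles often swim too little to score. If more shams swim, fast every group alike. Give each animal six trials, three per direction, and include blinded animals to establish chance performance.
- Retest alongside shams at five to six weeks, if metamorphosis allows.

Catching up would suggest recovery just needed longer. A persistent deficit with narrow or faint stripes would support partial recovery.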